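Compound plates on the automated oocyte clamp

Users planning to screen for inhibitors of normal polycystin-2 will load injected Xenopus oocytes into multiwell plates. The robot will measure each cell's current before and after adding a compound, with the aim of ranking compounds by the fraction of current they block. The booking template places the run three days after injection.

1. Override the template and book day 7. Wild-type current is undetectable on days 3–5, leaving only background to screen.
2. Inject 90 ng of wild-type mRNA. The earlier-conducting F604P mutant can respond differently to regulation, making it a risky substitute.
3. Shake continuously until plating, because this timing is established for shaken oocytes.
4. Include water-injected cells and cells co-injected 1:1 with dominant-negative D643K to distinguish polycystin-2 from background.
5. Start adding compounds once the day-7 current exceeds same-age water controls and is suppressed in the D643K group.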